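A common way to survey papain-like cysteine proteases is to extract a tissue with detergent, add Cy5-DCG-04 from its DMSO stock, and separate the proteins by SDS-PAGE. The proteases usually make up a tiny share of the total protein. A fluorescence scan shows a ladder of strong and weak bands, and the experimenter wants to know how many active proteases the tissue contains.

Each band's signal is the amount of protein multiplied by the fraction labelled. Slight stray labelling of an abundant protein can therefore outshine complete labelling of a scarce protease, and most bands may be background. Competition identifies that background but leaves it covering faint targets, while extra probe can increase it.

What must change is selectivity. Standard Cy5-DCG-04 is an ethyl ester, which cellular esterases convert to the free acid but extracts may not. The acid's carboxylate probably helps position it in the active site, so **hydrolyse the probe first**.

1. Mix 1 µl of 1 mM stock, 8 µl water and 1 µl of 100 mM NaOH, giving 10 mM NaOH and 10% DMSO.
2. Leave it for one hour, no longer, in darkness at room temperature.
3. Dilute it immediately 100-fold into extract containing 50 mM sodium acetate, pH 5.5, and 2 mM DTT, and label for one hour.
4. Count only bands blocked by 30 minutes of pretreatment with 10 µM E-64.

The evidence is qualitative, so compare both forms on one gel, with and without competitor.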